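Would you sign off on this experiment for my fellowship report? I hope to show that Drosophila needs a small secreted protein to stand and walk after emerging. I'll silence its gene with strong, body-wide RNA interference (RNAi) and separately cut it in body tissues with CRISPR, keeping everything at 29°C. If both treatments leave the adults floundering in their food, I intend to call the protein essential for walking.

Most people would add another RNAi line, but more agreement cannot show whether flies manage without the gene. Drosophila adults get stuck in food after either of your treatments targets pkm, yet those inheriting disabled pkm do not. Your gene could be similar.

Get two independent nulls, lines with the gene heritably disabled, and sequence them. Score them alongside your crosses at 29°C. If they walk, cross each reagent into them and compare true nulls with reagent-free siblings. Floundering that persists is an artifact. Reserve "essential" for a defect the nulls themselves show.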